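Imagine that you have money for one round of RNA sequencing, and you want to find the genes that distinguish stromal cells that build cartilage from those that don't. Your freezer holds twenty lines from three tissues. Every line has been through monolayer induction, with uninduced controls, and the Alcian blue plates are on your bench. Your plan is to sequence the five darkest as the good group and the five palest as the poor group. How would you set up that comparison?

Alcian blue in a monolayer can sit in two places, inside the cells or in the matrix around them, and only the second is what cartilage is built from. A line that fails in 3D can be among your darkest. Put it in the good group and your gene list answers the wrong question, however deeply you sequence.

So make your groups by asking where the blue is. Code the wells, and pair brightfield with phase contrast at 10× and 20×. Do you see blue cell bodies with clear gaps? That counts for nothing. Does blue extend between and beyond the cells? That is matrix. Leave thick clumps unresolved unless you see matrix at their edges.

Now take the fraction of induced fields with matrix and subtract the control fraction. Reproducibly positive lines are your candidate builders, and lines with only blue cells join the candidate failures. Tabulate both groups by tissue, or you may simply discover tissue markers. And since this score hasn't been validated, confirm your labels with 28 days in 3D before you pay for sequencing.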